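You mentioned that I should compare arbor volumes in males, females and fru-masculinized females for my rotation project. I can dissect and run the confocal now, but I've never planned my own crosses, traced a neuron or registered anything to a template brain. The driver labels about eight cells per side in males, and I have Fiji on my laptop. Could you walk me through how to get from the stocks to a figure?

Cross, stain, register, then measure, allowing about six weeks once your stocks are ready. Ask whether the lab has your driver and UAS-mCD8::GFP combined with fru4-40/TM6B, since building that takes several generations. Cross ten virgins to five balanced fruM males at 25°C, and in parallel to fruC control males. Non-balancer offspring give you masculinized females, control females and males. Keep the deficiency in the scheme, because fruM over a wild-type allele only partly masculinizes at least one cell type, and might do the same to yours. If your driver is itself a fru insertion, check that it makes no FruM before using it in place of fru4-40. The fruFLP insertion retains some function, so it won't substitute.

Dissect at five days, stain all groups together for GFP and nc82, and aim for ten good brains each from fifteen. Image whole brains in 1 µm steps with fixed, unsaturated settings.

Install CMTK and its Fiji registration plugin, register nc82 to the JRC2018 unisex template, and apply that transform to GFP. Try three brains first, and inspect every overlay.

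You can skip tracing, because eight overlapping cells are best measured together. With filenames blinded, outline each arbor region on the template, apply one background-based threshold rule, and multiply positive voxels by voxel volume. Count somata too, since extra cells add volume. For single-cell shapes, use MultiColor FlpOut and Fiji's SNT.

For the figure, show one projection per genotype beside a plot with one dot per brain, compared by Welch's ANOVA and Games-Howell tests.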